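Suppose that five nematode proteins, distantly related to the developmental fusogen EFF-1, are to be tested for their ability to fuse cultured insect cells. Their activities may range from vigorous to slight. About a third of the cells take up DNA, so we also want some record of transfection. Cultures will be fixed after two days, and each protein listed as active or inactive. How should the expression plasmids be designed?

The design has two jobs, to reveal a possibly faint activity and to report delivery, and it is tempting to give both to one construct. However, additions to a construct can hide marginal activity even when the protein's sequence is untouched. The marker can still work, because its signal doesn't measure how much of the test protein is doing its job.

Here the obvious addition would be GFP, translated from an internal ribosome entry site (IRES) after the candidate. In mammalian cells, that arrangement can make weak but functional small fusogens look inactive in green cultures, for unknown reasons. Whether nematode proteins in insect cells suffer likewise is only a suspicion. If they do, the list will be too short, and the feeblest members will be the ones missing.

Therefore clone all five untagged, each alone on its transcript, in one backbone, and make the calls from those plasmids. Follow transfection with a separate GFP plasmid in parallel wells, and find syncytia by staining nuclei and F-actin. Include empty vector and a known fusogen, since negatives are uninformative if that control fails. If IRES versions are wanted later, compare each with its plain counterpart at matched times, which should show whether the cassette hides anything. Retest any negative in the plain format before adding a tag to investigate it.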